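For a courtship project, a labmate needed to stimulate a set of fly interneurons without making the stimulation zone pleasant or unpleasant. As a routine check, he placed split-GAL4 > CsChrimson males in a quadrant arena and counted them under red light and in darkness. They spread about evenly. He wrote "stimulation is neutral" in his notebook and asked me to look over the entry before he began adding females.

Calling this neutral could carry an aversive stimulus into every courtship experiment. Empty split-GAL4 males with CsChrimson may be drawn to red light, in which case an even spread means activation is pushing flies away. Empty GAL4 can miss that attraction.

The offset is not well characterized, so he should measure it. He needs both empty hemidrivers crossed to his effector, with offspring fed, reared and tested alongside his males. He should subtract their mean preference from his line's, claiming neutrality only if the difference's confidence interval stays within a preset margin.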